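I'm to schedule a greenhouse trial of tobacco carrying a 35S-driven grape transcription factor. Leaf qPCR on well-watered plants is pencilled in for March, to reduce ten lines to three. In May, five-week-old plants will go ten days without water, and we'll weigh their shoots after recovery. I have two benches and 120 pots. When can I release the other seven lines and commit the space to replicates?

The date hangs on whether a screen done in easy conditions predicts behaviour in hard ones. Stress can change the making and the lifetime of a message, so an early winner may no longer lead when it matters.

In Arabidopsis, a strongly expressed 35S transgene can lose much of its RNA under salt, masking tolerance. For droughted tobacco that is only a suspicion. But if the grape transcript fades as the pots dry, extra replicates will merely give me a more precise underestimate of the gene's worth.

I'll release nothing until I have expression data from dry plants. March becomes a pilot with all ten lines and wild type, at five weeks old, either watered or left dry. I'll sample equivalent leaves midway through and near the end of the ten days, with three independent pools per treatment and references checked for stability under drought. Comparing dry with watered plants should show whether the transcript lasts. The May pots can then go to wild type and the three lines that express most during drought.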